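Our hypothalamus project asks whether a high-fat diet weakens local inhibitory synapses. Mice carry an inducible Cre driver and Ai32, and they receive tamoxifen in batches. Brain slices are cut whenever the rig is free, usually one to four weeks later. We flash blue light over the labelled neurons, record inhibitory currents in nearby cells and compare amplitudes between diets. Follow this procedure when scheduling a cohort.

1. Give both diet groups the same interval after tamoxifen, at least three weeks. Photocurrent builds slowly, so an earlier group could seem to have weaker synapses simply because fewer cells fire.
2. Calibrate that interval, since it is borrowed from one spinal line. Plot labelled cells' peak current (−70 mV, 500 ms illumination) against days elapsed.
3. Test firing from rest in both groups at 0.1, 2 and 10 Hz under the experimental light, because fluorescence does not guarantee spikes.
4. Compare synaptic amplitudes only at a rate both groups follow, so that missed spikes cannot mimic a diet effect.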